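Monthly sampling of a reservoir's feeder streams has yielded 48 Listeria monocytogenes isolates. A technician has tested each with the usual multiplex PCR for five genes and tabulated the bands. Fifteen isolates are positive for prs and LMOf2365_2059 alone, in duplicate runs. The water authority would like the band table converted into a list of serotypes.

Confirm those fifteen by core-genome clustering with serotyped references, or by full O and H serology, before listing them.

The need follows from how bands arise. Antigens define serotype, whereas bands report genes that merely tend to accompany it. Typical 4b carries prs, LMOf2365_2059 and LMOf2365_1900. Without the last, as in clone ST782, it shows the "1/2b" pair. Typical 1/2a carries prs and lmo0737. Losing lmo0737 and gaining LMOf2365_2059 leaves that same pair. Both variants occur in streams. Since their markers match those of 1/2b, duplicates cannot separate them, and only ancestry or antigens can.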